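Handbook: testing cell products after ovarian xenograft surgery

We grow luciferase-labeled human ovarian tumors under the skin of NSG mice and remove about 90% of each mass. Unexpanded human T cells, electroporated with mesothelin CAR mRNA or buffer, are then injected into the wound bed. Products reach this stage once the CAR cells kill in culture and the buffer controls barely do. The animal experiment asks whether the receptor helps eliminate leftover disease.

1. Make tumor burden over days 2–8 the primary endpoint. Unexpanded mock cells may eventually clear 80–100% of small remnants despite killing poorly in culture, so one-month remission belongs among the secondary endpoints.
2. Consider expanding cells for about five days, which tends to reduce background clearance and graft-versus-host disease.
3. Pilot each donor for variability, CAR persistence, and onset of mock regression, then fix the window. These expectations rest on thin glioblastoma evidence, and the timing needs confirming for ovarian tumors, unexpanded cells, or single doses.
4. Enroll mice using a postoperative imaging cutoff, because remnant size strongly affects remission.
5. Include same-donor mock, irrelevant-CAR, and saline arms. T cells can beat saline without any CAR.
6. Image after surgery and every two days through day 8. Compare changes in log bioluminescence, requiring separation from both T cell controls, whose effects usually begin later.
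7. Allow 16(σ/Δ)² + 1 mice per arm, where σ is the standard deviation of that change and Δ is the difference sought. This gives about 80% power at two-sided 5% significance.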